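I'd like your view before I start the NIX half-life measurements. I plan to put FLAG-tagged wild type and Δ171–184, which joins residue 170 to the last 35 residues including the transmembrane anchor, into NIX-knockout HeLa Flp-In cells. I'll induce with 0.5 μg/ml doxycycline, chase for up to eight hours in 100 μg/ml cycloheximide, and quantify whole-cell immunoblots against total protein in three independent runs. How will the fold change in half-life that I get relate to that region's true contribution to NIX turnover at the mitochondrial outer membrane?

It should be a fair estimate of how much outer-membrane turnover depends on that region, as long as both proteins decay enough for you to fit a half-life.

My first thought is that the deletion lies close to the anchor, and a whole-cell blot would count any mislocalised protein too. If the mutant went elsewhere, it could look stable simply because it never met the mitochondrial FBXL4 ligase. But NIX is tail-anchored, and its targeting depends mainly on the transmembrane segment and the short charged tail after it. Your last 35 residues keep both, so I'd expect the mutant to insert normally and the blots to reflect mostly the same mitochondrial pool. The Flp-In site gives both constructs the same promoter and locus, and the knockout background removes endogenous NIX that could dimerise with them and blur the difference.

I'd go ahead, normalise each chase to its own time zero, and fit a decay constant for each run. Rates are the useful way to express the contribution. For example, half-lives of two and six hours would mean that the deletion cuts the degradation rate to a third, so roughly two-thirds of normal turnover requires those residues. If the mutant has barely fallen by eight hours, report its half-life as longer than eight hours and the fold change as a minimum.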